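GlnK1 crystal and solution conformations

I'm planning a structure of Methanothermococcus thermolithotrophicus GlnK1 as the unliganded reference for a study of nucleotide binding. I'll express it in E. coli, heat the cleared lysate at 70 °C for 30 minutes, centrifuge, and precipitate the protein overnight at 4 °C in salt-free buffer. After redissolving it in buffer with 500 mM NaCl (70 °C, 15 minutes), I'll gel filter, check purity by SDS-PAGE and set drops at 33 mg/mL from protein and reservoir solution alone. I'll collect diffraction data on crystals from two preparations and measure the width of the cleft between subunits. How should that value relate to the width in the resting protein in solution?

Let's ride along with one GlnK1 trimer. We fold inside E. coli, surrounded by millimolar ATP and plenty of ADP and related nucleotides. As a PII protein, we bind these in the clefts between our subunits, so we are probably loaded before lysis.

Would 70 °C empty us? It unfolds most host proteins, but we come from a thermophile that grows near 65 °C. Our pockets stay intact, and anything released can rebind from the lysate, where ATP is turning into ADP. Overnight we precipitate with our cargo, then redissolve still folded. Gel filtration removes free and rapidly released nucleotide, but tightly held molecules can travel with us. No step deliberately strips them, and SDS-PAGE cannot see them.

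At 33 mg/mL, our sites are at roughly 2.5 mM, so surviving nucleotide will be mostly bound. Trace occupancy would hardly matter, but even one filled site per trimer could shift the cleft measurement, and crystallization may select the loaded form. Two preparations could agree because both carry it. Lattice contacts could also move our flexible T-loops, though they should affect the rigid core much less.

We should therefore expect at least partly nucleotide-bound crystals, probably containing ADP or a relative, with a cleft plausibly narrower than in the empty protein in solution. Before calling this the unliganded reference, we should check A260/A280, analyse an acid extract by HPLC or LC-MS, and inspect each cleft's difference density. If nucleotide is present, we can strip it by phosphatase treatment with extensive dialysis, or by unfolding and refolding, then confirm its absence and recrystallize.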